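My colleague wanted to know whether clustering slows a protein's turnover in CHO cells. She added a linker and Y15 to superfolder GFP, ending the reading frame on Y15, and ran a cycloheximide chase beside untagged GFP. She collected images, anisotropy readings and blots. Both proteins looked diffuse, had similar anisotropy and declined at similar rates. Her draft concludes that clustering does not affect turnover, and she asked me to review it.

The conclusion is premature, because her fusion probably barely clustered. Diffuse images alone cannot establish that, since puncta apparently require cargo oligomerization and monomeric fusions can cluster invisibly. The unchanged anisotropy is the real warning. Y15 can work poorly as a protein's final segment, so she should put it at the N-terminus or add HA behind it. As this placement effect is only lightly documented, she should compare all three constructs at similar expression. She can then repeat the chase with one that roughly halves anisotropy and pellets from lysate.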